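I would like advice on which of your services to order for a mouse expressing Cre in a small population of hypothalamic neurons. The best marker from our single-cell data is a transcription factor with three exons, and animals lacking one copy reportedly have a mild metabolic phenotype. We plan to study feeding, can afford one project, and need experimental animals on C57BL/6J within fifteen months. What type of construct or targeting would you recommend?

I would order a CRISPR knock-in made directly in C57BL/6J zygotes, placing P2A-Cre immediately before the gene's stop codon. This keeps the native regulation and coding sequence. Avoid replacing the gene with Cre, because losing one copy could confound your feeding studies.

P2A leaves a short peptide on the transcription factor, so if its C terminus is functionally important, choose IRES-Cre after the stop codon, accepting lower Cre expression. A BAC transgenic spares the locus but means screening several lines. Check MGI for an existing driver before ordering.

Allow roughly four to six months for founders, three more for sequence-verified N1 animals, and four to five for an adult cohort. That leaves little slack, so have reporter mice and viruses ready.

Transcription factors are often expressed more widely in embryos, so crossing to a floxed line may affect many unwanted cells. Injecting Cre-dependent AAV into adults avoids this and saves a generation. I would choose CreERT2 only if you need adult recombination without surgery, since tamoxifen itself affects feeding and weight.

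Even this design can alter expression, so use heterozygotes, compare their weight and food intake with wild-type littermates, and include Cre-positive animals given control virus. Confirm by RNAscope that Cre matches your marker while the first cohort is breeding.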